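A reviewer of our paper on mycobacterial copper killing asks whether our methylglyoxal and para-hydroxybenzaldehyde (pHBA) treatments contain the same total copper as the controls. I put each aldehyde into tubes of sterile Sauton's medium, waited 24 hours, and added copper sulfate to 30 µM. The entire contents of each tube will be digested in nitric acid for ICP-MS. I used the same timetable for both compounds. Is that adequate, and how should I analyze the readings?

The telling detail is that your tubes are sterile and will be digested whole. You are measuring how much of an element is present, and your single timetable is adequate for that.

Order of addition matters when the readout is the survival of living cells. In *M. tuberculosis*, methylglyoxal increases killing when given with copper, whereas pHBA does so when given a day earlier. Swapping those schedules appears to protect, although the evidence for that is thin. A survival experiment should therefore try both orders before ruling out a sensitizer. Your tubes hold no cells to respond, and changing the order cannot change the number of copper atoms. Digestion also destroys any complexes that formed.

Carry on with an ordinary elemental comparison:

1. Use independently prepared replicate tubes of medium alone, each aldehyde alone, copper alone and each combination. Match the volumes, solvent and medium batch.
2. Digest each sample completely in trace-metal-grade acid, including an acid rinse of the tube to recover copper from the walls. Take reagent blanks through the same process.
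3. Calibrate with matrix-matched standards and use an internal standard to correct drift. Your 30 µM is about 1.9 mg/L before digestion, so dilute into the calibrated range.
4. Check recovery with a known copper spike, and compare copper-63 with copper-65 to look for interference from the medium.
5. Correct for dilution and reagent blanks. Subtract medium alone from aldehyde alone to see whether either stock contributes copper.
6. Divide the copper in each combination by that in the copper-only tubes. Report the ratio with its confidence interval, against a tolerance chosen beforehand.

If the intervals fall within that tolerance around 1, tell the reviewer that the treatments supply equivalent total copper. Keep the claim to total copper, since this measurement does not show how much is free or how much cells take up.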